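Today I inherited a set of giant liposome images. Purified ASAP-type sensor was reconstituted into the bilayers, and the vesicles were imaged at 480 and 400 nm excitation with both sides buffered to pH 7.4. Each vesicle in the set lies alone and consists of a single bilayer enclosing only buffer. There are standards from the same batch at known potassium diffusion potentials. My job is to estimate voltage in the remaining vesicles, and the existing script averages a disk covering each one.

An excitation ratio pools all the sensor in a region, whether or not it feels the voltage. In cells, internal compartments can add 400 nm signal while looking dark at 480 nm, so I would measure only the rim to avoid falsely depolarized readings. These vesicles enclose only buffer, which leaves no hidden pool to exclude. I will keep the disks, subtract background in each channel, and divide F480 by F400 over identical pixels. Then I will read voltages from the standards, processed the same way.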